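## Codon optimization can leave a channel gene unstable

NaV1.4 sodium channel genes from the poison frogs *Phyllobates terribilis* and *Dendrobates tinctorius* recombine when passed through *E. coli* in pcDNA3.1. They still do so after commercial codon optimization for human cells, so ordering routine optimization to cure instability can cost you a second synthesis. Versions recoded to differ as much as possible from the original DNA are stable and give functional channels.

The cause is unknown. Optimization may retain or create repeats or hidden bacterial promoters. Alternatively, leaky transcription from the vector may yield a toxic product whose translation the recoding happens to reduce.

## Check your clones before resynthesis

Grow about ten clones under usual conditions and in a strain for unstable DNA at 30 °C, alongside a stable plasmid with the same backbone. Regrow at preparation scale, digest, and fully sequence those without unexpected bands. This detects instability without explaining it.

- If clones stay correct under usual conditions, keep the construct.
- If only gentler conditions work, use them and verify every preparation.
- If the control also rearranges, troubleshoot your strain and handling.
- If your construct alone fails under both conditions, recode it.

## Recode for maximum divergence

Divergent recoding is workable, but it is not shown to be better than alternatives such as a low-copy vector.

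1. Establish the native sequence by directly sequencing PCR products from cDNA, so that bacteria cannot corrupt your reference.
2. Change as many bases as possible while preserving the protein. No algorithm or required divergence is established. As untested precautions, also diverge from any failed version and avoid repeats, promoter-like motifs, GC extremes and rare-codon runs.
3. Confirm that the translation is unchanged, and order synthesis with the supplier's automatic optimization turned off.
4. Clone the new gene and repeat the stability check.
5. Test function against mock-transfected cells. For HEK293 cells, a workable mix is 3 µg DNA per 35-mm well (70% channel, 15% EGFP and 15% SV40 T antigen). Even then, expect small currents from the frog channels. Whether recoding contributes is unknown.

## Which genes need recoding

Both the problem and the fix are known for these two closely related genes in pcDNA3.1. How far they extend is not established. Human and *Pitohui* bird NaV1.4 can be cloned in the same vector with no apparent need for such recoding.

Recoding is unsuitable for studying native codon usage or RNA regulation, so try a low-copy vector if those constructs rearrange. Otherwise, keep any native or conventionally optimized gene that stays correct after regrowth, and order a maximally divergent version if it rearranges even under gentler conditions.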